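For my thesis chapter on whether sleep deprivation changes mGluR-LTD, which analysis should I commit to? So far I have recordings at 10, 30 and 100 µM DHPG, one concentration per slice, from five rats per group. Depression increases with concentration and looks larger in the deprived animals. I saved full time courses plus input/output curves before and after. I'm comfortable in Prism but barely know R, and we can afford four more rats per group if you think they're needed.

Commit to a two-way mixed-effects analysis in Prism, with the rat as your unit. You won't need R.

- Measure each slice's percentage depression over one fixed window, such as 50 to 60 minutes of washout, and average replicates to one value per rat per concentration.
- Use a Grouped table with concentrations as rows, sleep conditions as columns and rats as subcolumns. Match across concentrations and apply the Geisser-Greenhouse correction. The mixed model tolerates missing cells.
- Make the sleep effect across 10 to 100 µM your primary test, reported with its confidence interval. Treat the interaction and Šídák comparisons at each concentration as secondary.
- Show time courses and individual rats, and use the initial input/output curves to check whether baseline transmission differs. The later curves show whether depression holds across stimulus strengths.

I would add the four rats per group. Five gives 80% power only for a difference of about two between-rat standard deviations, while nine brings that to about 1.4. Write down the plan now, run the new animals interleaved and blind, and test once at the end, disclosing that you extended after an initial look.

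Skip EC50 fits for now, because three concentrations can't define the curve. In adult rat CA1, 100 µM racemic DHPG is only about half-maximal, so your range can't separate greater sensitivity from a higher ceiling. If that matters, add 300 µM and 1 mM in the new rats, plus 3 mM for dorsal slices, checking selectivity with mGlu1 and mGlu5 antagonists. Compare fitted maxima and EC50s as a secondary analysis, and only if the top two concentrations give similar LTD.

A slice-level model in R is only worthwhile if you need slice covariates, such as time since cutting.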